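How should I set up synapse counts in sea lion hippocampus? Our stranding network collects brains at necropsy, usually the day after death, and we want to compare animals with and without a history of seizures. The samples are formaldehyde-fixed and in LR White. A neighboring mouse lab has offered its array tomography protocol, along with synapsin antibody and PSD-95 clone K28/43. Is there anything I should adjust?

Most people would keep the borrowed antibody and lengthen the exposure, expecting slightly dimmer staining. The flaw is that specific labeling can all but disappear, leaving only background to count. K28/43 does this in resin sections of human autopsy cortex, although it performs well in mouse and surgical samples. Its siblings K28/77, K28/74 and K28/37 still label autopsy synapses.

That observation is qualitative and may not carry over to sea lions, so compare all four on your own necropsy material before altering fixation. Run a dilution series on consecutive 70 nm sections from several animals, adding synapsin and an independent PSD-95 antibody as a reference. Disregard lipofuscin. Believable puncta usually appear in at least two adjacent sections, next to synapsin and away from nuclei and inhibitory synapses.

For each clone, count the reference-defined synapses it detects. Divide by tissue volume for sensitivity, and by that clone's total puncta for specificity. Pick one that does well on both and use it throughout. If the seizure group comes out lower, confirm that with another working clone.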